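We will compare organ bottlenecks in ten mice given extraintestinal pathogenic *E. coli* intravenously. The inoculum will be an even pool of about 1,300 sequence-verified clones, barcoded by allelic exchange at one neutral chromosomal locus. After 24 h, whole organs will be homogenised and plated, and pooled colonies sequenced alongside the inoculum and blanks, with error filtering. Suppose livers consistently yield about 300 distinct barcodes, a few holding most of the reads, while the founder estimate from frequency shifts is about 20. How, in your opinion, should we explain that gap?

I start by noticing that the two numbers measure different things. Counting barcodes asks how many lineages survived, whereas the frequency estimate asks how small a random sample would produce the observed distortion. They should agree only if founders expand about equally, and here a few hold most of the reads.

Could the count be inflated by cells carrying several barcodes? Each founder would need roughly fifteen to close this gap. Allelic exchange at one locus, followed by verification of each clone, should leave one per cell, and an occasional retained plasmid or mixed clone would hardly matter. Stray reads could also add rare barcodes, but they would have to supply about 280 per liver while escaping both the blanks and the filtering, which seems unlikely.

Then I think about what the handling adds. Homogenising a whole liver includes its residual blood, but once the liver has cleared most of the inoculum, blood should contribute little unless the mice are heavily bacteraemic. Plating allows another round of growth, and unequal colony sizes distort frequencies. However, otherwise identical clones are unlikely to differ enough on agar for a few to overwhelm hundreds, and the inoculum would reveal any intrinsic growth or amplification bias. Neither step plausibly accounts for the gap.

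I would therefore explain it as uneven expansion after the bottleneck. A few hundred bacteria establish or persist in the liver, and a handful multiply enormously, plausibly in local foci such as early abscesses. Allowing for founders that share a barcode, 300 out of 1,300 implies roughly 340 founders. The estimate of 20 is an effective population size, pulled down by the dominant clones. I would compare organ bottlenecks using the corrected count and report the skew separately. Recalculating the frequency estimate without the dominant barcodes should move it substantially towards the count.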